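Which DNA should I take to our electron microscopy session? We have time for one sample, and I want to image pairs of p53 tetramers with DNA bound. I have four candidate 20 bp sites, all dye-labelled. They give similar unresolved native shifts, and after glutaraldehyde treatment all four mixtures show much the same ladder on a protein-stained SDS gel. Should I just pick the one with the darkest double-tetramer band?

Choose by the DNA dye in that band, because p53 can build the stained ladder without DNA. Although glutaraldehyde hardly reacts with duplexes, gently fixed p53 retains them in SDS.

Repeat with 0.025% glutaraldehyde for 20 minutes, load unheated, run at 4°C and scan before staining. Divide the double-tetramer dye signal by the single-tetramer signal near 260 kDa. Favour a well-labelled candidate approaching 0.6; nonspecific DNA gives about a quarter or less. Confirm your choice with nonspecific competitor. This identifies DNA-bearing assemblies, leaving their geometry for the microscope.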